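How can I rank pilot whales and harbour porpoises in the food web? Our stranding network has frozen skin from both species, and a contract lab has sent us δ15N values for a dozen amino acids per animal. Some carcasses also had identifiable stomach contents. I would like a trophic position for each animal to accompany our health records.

**Best answer:** The usual glutamic acid–phenylalanine equation tends to read low in whales, so try proline: TP = 1 + (Pro − Phe − 3.1)/4.5. It gives plausible values in Norwegian killer whale skin, but results elsewhere are mixed and it can misrank species.

First test each species' skin against your stomach records, expecting one plus the diet-weighted mean prey position. Drop the formula wherever it misses badly. Compare animals only within one population and tissue, which rules out ranking your two species this way. For modest dietary differences, cluster multi-amino-acid profiles, since threonine is not a dependable fallback.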